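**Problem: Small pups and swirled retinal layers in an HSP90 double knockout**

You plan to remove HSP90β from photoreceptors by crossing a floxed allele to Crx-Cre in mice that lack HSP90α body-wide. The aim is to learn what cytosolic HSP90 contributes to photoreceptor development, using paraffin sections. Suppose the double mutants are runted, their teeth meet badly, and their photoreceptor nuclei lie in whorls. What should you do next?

**Likely explanation.** This is the pattern produced by the 12-kb Crx-Cre. That line recombines in the retinal pigment epithelium as well as photoreceptors, and deletion outside the neural retina is the likely source of the size and tooth defects. A second line, the 219-kb BAC-Crx-Cre, recombines in neural retina without detectable activity in the epithelium. With it, the same double knockout grows normally and has grossly intact early layers, but most photoreceptors fail to form outer segments. Reporting the whorls as a photoreceptor defect would therefore go beyond your evidence.

**Remedy.**

1. Trace the stock to its original construct, since a cage card reading "Crx-Cre" can mean either line. If it is the 12-kb line, rebuild the cross with BAC-Crx-Cre. This is the essential correction.
2. Do so even if your HSP90β single knockouts look healthy. They have normal retinas with either driver, and their remaining HSP90α can cover for deletion in unintended places.
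3. Immunostain sections from the new cross and look for loss of HSP90β in photoreceptors. The inner retina keeps the protein, so a whole-retina immunoblot will miss the change.
4. Assess layers and outer segments at postnatal day 9. By day 17 only a few rows of photoreceptor nuclei survive, and you cannot readily tell what never formed from what has been lost.

**Reading the new cross.** Expect a severely affected retina despite the normal body size. If the whorls disappear, that does not prove that layering is independent of HSP90. They may come from deletion outside the neural retina, or from earlier, broader or more complete deletion within it. Describe the whorls as a feature of the 12-kb cross, and rest your conclusion about outer segments on the day 9 BAC sections.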